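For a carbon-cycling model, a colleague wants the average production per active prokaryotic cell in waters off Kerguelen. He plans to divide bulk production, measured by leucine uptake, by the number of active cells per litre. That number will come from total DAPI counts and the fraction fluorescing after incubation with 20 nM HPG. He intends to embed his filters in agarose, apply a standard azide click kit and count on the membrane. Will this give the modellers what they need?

His production per active cell could come out about twice too high. Standard azide detects about half as many active Southern Ocean cells as picolyl azide with copper protectant, while bulk production is unaffected by the stain. The model would be given too few cells, each working too hard.

He should switch to the full picolyl formulation. Each wedge needs 300 µl with 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper), for 30 dark minutes at room temperature.

The filters should be clicked unembedded, then dried cell-side down on slides coated with 3% gelatine and peeled off. In aged seawater, embedding first doubles background, whereas transfer to glass cuts it to about a third. He should check recovery by counting before and after, and inspect the peeled filters, since fragments may inflate counts.

With exposure fixed and a threshold admitting under 2% of killed-control cells, he can then obtain the active fraction. He should multiply it by total cells per litre, counted before transfer, and divide bulk production by that product.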